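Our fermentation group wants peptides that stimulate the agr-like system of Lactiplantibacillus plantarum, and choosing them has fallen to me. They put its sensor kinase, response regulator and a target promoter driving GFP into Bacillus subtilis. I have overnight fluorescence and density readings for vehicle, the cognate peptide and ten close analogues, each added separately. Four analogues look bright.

Those four could still inhibit in L. plantarum. In B. subtilis, the native inhibitor AIP-III drives staphylococcal AgrC-I to roughly 70% of its cognate response, and basal AgrA activity can leave just a twofold window. I don't know whether our receptor behaves similarly, so I must check both direction and size. Using blank-corrected fluorescence per OD600, I'll calculate (sample − vehicle)/(cognate − vehicle), then titrate every analogue against cognate peptide. Any bright one that lowers that signal is a partial agonist here. I'll recommend only those that also activate an L. plantarum reporter.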